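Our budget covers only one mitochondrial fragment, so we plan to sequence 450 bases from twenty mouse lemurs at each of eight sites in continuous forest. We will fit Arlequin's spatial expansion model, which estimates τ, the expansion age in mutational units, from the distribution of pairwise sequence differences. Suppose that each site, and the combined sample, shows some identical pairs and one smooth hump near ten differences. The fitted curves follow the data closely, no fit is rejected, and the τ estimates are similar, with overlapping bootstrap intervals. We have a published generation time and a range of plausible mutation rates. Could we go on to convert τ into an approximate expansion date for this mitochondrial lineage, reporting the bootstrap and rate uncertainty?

The sequences give counts of differences between pairs of animals, and those counts reflect how long ago each pair shared a maternal ancestor. Turning τ into a date assumes that the hump marks a real concentration of ancestry in time. Could a stable population produce it instead?

Failure to reject a model is weak evidence, so I need to consider the shape itself. In a stable population, the last two ancestral branches persist for about half the depth of the tree. Pairs spanning that split tend to form a separate peak, making the distribution ragged. One smooth hump among 160 animals is much easier to obtain if many branches arose together, as they do during expansion.

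Could local structure be misleading me? Female mouse lemurs tend to stay near their birthplace, so neighbours often share a haplotype. That explains the identical pairs, which the spatial model explicitly allows. Long-separated groups should add a more distant peak when sites are pooled, and none appears. The sites share one genealogy, so their agreement is not eight independent confirmations, but it does support a common history.

Are 450 bases enough, or will repeated mutations hide the age? Ten differences amount to about 2.2% divergence. A simple correction for repeated changes adds under 2% to that estimate, and strong rate variation among positions might add around 10%. Both are modest beside the usual uncertainty in mutation rates.

What if selection spread this mitochondrial type? One locus cannot separate that from population growth, but the proposed claim concerns the lineage, which would have expanded in either case.

Yes, I think the conversion is justified, and I am reasonably confident in it as an approximate lineage date. Divide τ by twice the mutation rate per generation for the whole fragment, multiply by the generation time, and report the bootstrap and rate uncertainty as proposed.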